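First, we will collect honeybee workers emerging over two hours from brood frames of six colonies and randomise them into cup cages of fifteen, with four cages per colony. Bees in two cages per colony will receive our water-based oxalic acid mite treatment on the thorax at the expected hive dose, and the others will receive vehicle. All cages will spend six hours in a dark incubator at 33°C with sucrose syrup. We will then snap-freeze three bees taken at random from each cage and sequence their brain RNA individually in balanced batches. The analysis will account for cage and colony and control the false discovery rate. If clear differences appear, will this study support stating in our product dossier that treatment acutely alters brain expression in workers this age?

Bees sharing a cage share food, contact and treatment, so the 72 brains are not 72 independent tests. The replication lies in the 24 cages, twelve per arm, with both arms represented in each of six colonies. Since the analysis accounts for cage and colony, one odd cage or an unusual genetic background is unlikely to masquerade as a treatment effect. Balanced batches and false discovery control deal with the corresponding problems at the sequencing stage.

Brain expression changes quickly after emergence, which makes me wonder about age. These bees will be roughly six to eight hours old at freezing, so a two-hour spread is appreciable. However, randomisation distributes that spread across both arms, where it adds noise without a consistent direction. That could hide a small effect, but it would hardly explain clear differences.

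Handling, wetting and caging can also alter expression. The controls receive vehicle and spend the same six hours in the same conditions, so those influences are shared. The acid itself might cause irritation, extra grooming or altered feeding, and any of these could affect the brain without oxalic acid ever entering it. Would that undermine the statement? Those would still be consequences of applying the treatment, and the wording claims neither direct action on neurons nor harm.

That leaves the distance between an incubator and a hive. Older workers have harder cuticles, and a colony supplies social signals that cages lack, so the response could differ there. But the claim is confined to an acute change in workers of this age, the dose is the expected hive dose, and six hours is ample for transcription to respond. The measurement matches what you intend to say.

Yes, I am confident that clear differences from this design would support stating in the dossier that treatment acutely alters brain gene expression in newly emerged workers. Go ahead as planned.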